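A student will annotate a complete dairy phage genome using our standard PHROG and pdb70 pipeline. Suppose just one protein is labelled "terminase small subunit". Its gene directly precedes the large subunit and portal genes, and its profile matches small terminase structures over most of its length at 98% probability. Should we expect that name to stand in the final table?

A transferred name can be wrong despite an excellent score, because the score concerns resemblance to a family. The signs of such an error are disagreements with evidence that doesn't come from the name.

For phrog_800, given this very label in the September 2021 release, there are three. Kuttervirus has its usual terminase pair far away, the gene lies among nucleotide metabolism genes, and the protein matches deoxynucleoside kinase structures. That label is probably wrong and should be overridden, however strong the match.

In your case all three agree with the name. The role is filled once, the neighbours are packaging genes, and the structural match is broad and of the expected kind. These are the conditions for keeping a label, so expect it to stand, and enter "terminase small subunit" as usual.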